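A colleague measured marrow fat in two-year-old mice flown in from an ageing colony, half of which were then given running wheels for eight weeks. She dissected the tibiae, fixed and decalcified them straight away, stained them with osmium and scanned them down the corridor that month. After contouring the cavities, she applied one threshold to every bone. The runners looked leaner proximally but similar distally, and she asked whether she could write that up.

Start with how the bones were handled, which here was promptly and on site. Low proximal fat with preserved distal fat can reflect marrow escaping through a ruptured cortex in tibiae stored for years and flown, and then only intact bones give trustworthy proximal and total values. In her experiment, the years and the flight belonged to living mice, so they raise no such concern. Her routine analysis is appropriate. She should keep every bone and report the regional differences with their confidence intervals.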